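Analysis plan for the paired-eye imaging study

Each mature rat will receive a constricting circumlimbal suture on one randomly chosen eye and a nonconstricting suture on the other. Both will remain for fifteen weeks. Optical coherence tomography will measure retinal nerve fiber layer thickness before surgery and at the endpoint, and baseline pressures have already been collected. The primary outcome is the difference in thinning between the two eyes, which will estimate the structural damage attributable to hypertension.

Pairing estimates this effect only if comparison eyes remain normotensive. Flat loops can cause hypertension after three to five weeks, even in mature rats with normal initial pressures and easy forceps passage. Comparison loops will therefore show visible gaps above the conjunctiva after knotting, or be retied.

Both eyes will undergo weekly awake tonometry at a fixed time. A pair will qualify only if at least 80% of comparison-eye readings fall below 20 mmHg. Because supporting evidence is limited, we will check this cutoff against baselines beforehand, inspect each trajectory and report excluded pairs.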